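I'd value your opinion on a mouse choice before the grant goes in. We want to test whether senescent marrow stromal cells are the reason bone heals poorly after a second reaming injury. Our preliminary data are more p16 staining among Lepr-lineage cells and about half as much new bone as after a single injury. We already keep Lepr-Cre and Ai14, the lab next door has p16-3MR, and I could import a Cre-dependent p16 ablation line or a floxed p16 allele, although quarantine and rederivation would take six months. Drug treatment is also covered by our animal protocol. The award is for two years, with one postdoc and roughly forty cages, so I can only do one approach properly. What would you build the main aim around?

I'd use Lepr-Cre with the Cre-dependent p16 ablation line, but identify your positive cells before submitting. Repeated injury pushes stroma to become adipocytes, which keep the label and may carry most of your p16 signal.

Co-stain existing sections for p16, perilipin and LepR, assigning nuclei in z-stacks. Compare each cell type's number and positive fraction after one and two injuries. Sorting loses adipocytes, so sorted-cell qPCR cannot substitute. If adipocytes dominate, frame the aim around p16-positive Lepr-lineage cells. Ablation targets both types, so rescue alone would not implicate stroma.

1. Start the import now. Rederivation and breeding will probably put your first experiments at months 10 to 12, so use the wait to validate senescence markers and establish when the cells appear. Test colony formation and osteogenesis too, since stroma can fail without these markers.
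2. Ablate between injuries if the cells are present by then, stopping before the second reaming to spare cells that express p16 transiently during normal repair. Otherwise, dose afterwards.
3. Compare activator with vehicle after single and double injury, adding activator-treated Cre-negative littermates. Budget about 10 to 12 per group, refined from your variance for a partial rescue, with new bone on micro-CT as the primary endpoint.
4. Confirm depletion in sections in a pilot first, scoring adipocytes and stroma separately.

The floxed allele asks whether p16 itself is required, and cells can remain senescent without it. Senolytics lack lineage specificity, and navitoclax can harm osteoprogenitors. The p16-3MR line also targets macrophages and other p16-expressing cells, its clearance efficiency has been questioned, and its red reporter overlaps with Ai14.

I'd name 3MR as the fallback if the import fails or cohorts would slip much beyond month 12, verifying clearance and broadening the claim to p16-positive cells generally.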